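Yeast can lose about nine-tenths of their Pex7, a reusable carrier, and still import proteins into peroxisomes normally. That reserve lets a faulty transport mutant pass inspection until the carrier is made scarce. Any assay with a large surplus behind it can conceal damage, so we ask our users to look for one before booking.

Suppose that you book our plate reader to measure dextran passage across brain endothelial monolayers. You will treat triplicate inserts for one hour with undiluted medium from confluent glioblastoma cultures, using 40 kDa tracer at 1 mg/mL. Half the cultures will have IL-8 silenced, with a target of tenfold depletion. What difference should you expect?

You would be cutting a supply that may far exceed demand, and output falls only once the excess is gone. Your medium's potency is the counterpart of spare Pex7, and your knockdown is the hidden fault. The readings may be almost identical, probably because residual IL-8 and other factors still saturate the endothelium. IL-8 would then appear to do nothing.

To keep strong medium from masking a successful knockdown, book a pilot plate first. Dilute control medium serially to 1:100, or until leakage declines, and pick a dose just below the plateau. Use that same dose for both groups. We suggest starting near 1:20 in warmed serum-free medium, and reporting the dilution with your results.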